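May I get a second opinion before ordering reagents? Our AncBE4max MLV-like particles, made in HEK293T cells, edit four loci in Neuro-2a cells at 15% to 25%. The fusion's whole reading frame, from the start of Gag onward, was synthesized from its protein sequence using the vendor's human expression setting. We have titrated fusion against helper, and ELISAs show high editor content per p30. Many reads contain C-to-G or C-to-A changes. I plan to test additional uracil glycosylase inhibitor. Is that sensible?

Yes, go ahead with the inhibitor test. C-to-G and C-to-A products commonly arise when uracil is excised after deamination, so your reads give you a direct reason to examine repair.

Modest editing with these particles can also come from a fusion that retains native viral Gag codons, which can restrict how much editor human producers supply. Your Gag was already designed for human expression along with the rest of the reading frame, and your loading measurements are reassuring. Human was the correct setting even for mouse recipients, because the HEK293T cells make the protein. There is nothing to gain by ordering that segment again.

Prepare your current formulation alongside the one with extra inhibitor, and confirm that the addition has not reduced editor per p30. Run dose curves, then compare at a matched dose at each of the four loci, with independent preparations. Score intended C-to-T edits, other substitutions and indels separately. Cleaner products would support uracil excision as a contributor. If total editing remains low, move on to guide loading, cargo release and deaminase activity.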